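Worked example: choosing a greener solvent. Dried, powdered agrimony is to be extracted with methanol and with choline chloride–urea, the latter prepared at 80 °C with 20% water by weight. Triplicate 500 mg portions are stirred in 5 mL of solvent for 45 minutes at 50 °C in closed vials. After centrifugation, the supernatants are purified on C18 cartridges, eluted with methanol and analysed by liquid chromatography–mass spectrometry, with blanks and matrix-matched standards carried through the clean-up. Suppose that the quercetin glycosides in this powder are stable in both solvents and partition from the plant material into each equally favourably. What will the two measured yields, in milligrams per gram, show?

Let's follow the glycosides, starting inside the powder. Equal partitioning gives equal yields only if both extractions approach equilibrium, so we should consider viscosity. Dry choline chloride–urea is syrupy, but 20% water and 50 °C bring it down to roughly 10 mPa·s, against about 0.4 for methanol. With a particle radius of 100 micrometres and a rough effective diffusivity of 10⁻¹¹ m²/s, we get most of the material out within several minutes. Diffusion would have to be around ten times slower to leave much behind at 45 minutes, which is unlikely for a fine, stirred powder.

Once dissolved, the glycosides are stable, and closed vials keep the methanol from evaporating. Centrifugation leaves some liquid in the pellet, but it has the same concentration as the supernatant, so we lose nothing from the calculation if we use an aliquot and the full 5 mL volume.

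Next comes the cartridge, where glycosides loaded in neat methanol could run straight through. We would ordinarily dilute with water before loading, and the standards take the same route, so they would correct a partial loss and expose a severe one. Choline and urea mostly wash away, and any remaining ion suppression also affects the matrix-matched standards.

We should therefore measure essentially the same yield in milligrams per gram with both solvents, within experimental scatter. Under these conditions, the eutectic mixture should extract the quercetin glycosides as well as methanol does.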